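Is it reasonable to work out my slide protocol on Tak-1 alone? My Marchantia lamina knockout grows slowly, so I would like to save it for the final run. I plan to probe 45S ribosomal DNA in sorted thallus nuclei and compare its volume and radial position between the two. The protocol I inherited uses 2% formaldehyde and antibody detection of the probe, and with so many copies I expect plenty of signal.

People commonly optimize on wild type, but that misses fixation that blanks only the mutant, which can happen despite high copy number. Spend some knockout tissue now and begin both genotypes at 0.1% formaldehyde. That figure comes from qualitative experience with a different repeat, so include 0.3% and 1%, keeping time and temperature fixed. Score the proportion of intact nuclei with any signal, however diffuse. Use one concentration that detects the locus in most nuclei of both genotypes at similar rates, while preserving nuclear shape and the normal Tak-1 pattern.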